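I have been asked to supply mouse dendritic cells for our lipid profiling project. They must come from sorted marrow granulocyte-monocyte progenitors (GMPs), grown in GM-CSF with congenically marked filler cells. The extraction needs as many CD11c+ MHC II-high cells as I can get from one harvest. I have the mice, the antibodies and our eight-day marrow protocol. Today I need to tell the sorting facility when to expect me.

I should book the sort for the third week, provisionally days 16–21. The starting progenitor sets the date. Dendritic cells from monocyte-dendritic cell progenitors peak by about day 7, but those from GMPs peak after the second week, so stretching our protocol to day 10 would still be too early. I will replace half the GM-CSF medium every three to four days and expect mostly CD32b-positive dendritic cells. Since this timing comes from one laboratory, I will first count donor dendritic cells in pilot wells on days 7, 14, 17 and 21.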